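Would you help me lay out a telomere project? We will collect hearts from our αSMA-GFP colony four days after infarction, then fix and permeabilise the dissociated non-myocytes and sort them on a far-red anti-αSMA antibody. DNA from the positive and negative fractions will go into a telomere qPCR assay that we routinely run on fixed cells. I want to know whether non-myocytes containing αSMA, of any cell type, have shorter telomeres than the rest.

Your design answers that question as it stands. Day 4 sorts from these hearts go wrong when GFP is used to stand in for αSMA, because about four in five cells with the protein lack GFP then, even though most green cells contain it. You are sorting on an antibody against the protein itself. A cell with αSMA goes into your positive tube whether or not it is green, and it makes no difference why the reporter missed it.

Digest the ventricles, prepare the non-myocyte suspension, and fix, permeabilise and stain it in your usual way. Gate on single cells, set the far-red threshold with your normal staining control, and collect the antibody-positive and antibody-negative fractions from each heart. Extract the DNA and run the telomere and single-copy gene reactions as you ordinarily would.

Calculate the ratio of telomere signal to single-copy signal for each fraction, and compare the two fractions within each mouse. Keep the day 4 harvest, and report the groups as αSMA-positive and αSMA-negative non-myocytes.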